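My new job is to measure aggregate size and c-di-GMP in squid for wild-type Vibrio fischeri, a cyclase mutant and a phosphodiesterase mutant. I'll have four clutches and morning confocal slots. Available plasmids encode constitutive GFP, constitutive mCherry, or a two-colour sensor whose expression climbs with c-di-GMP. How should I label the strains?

The sensor could supply both numbers, but it would work hardest in one of my groups. Observation can burden living things, and more observation can burden them more. Frequent measuring flashes reportedly inhibit chilled plants, mimicking cold damage.

My most exposed group should be the phosphodiesterase mutant. A sensor that's fine in culture can disrupt a high-c-di-GMP strain's aggregation in squid, possibly from sheer protein output. I might call my best aggregator poor and read its messenger from abnormal groups.

I'll make GFP-only and sensor-only versions of all three, dose separate animals equally, and image at three hours. Sizes and counts will come from GFP. I'll compare area, number and compactness between versions, that mutant first, letting mCherry arbitrate disagreements. Only strains that match get a host c-di-GMP value.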